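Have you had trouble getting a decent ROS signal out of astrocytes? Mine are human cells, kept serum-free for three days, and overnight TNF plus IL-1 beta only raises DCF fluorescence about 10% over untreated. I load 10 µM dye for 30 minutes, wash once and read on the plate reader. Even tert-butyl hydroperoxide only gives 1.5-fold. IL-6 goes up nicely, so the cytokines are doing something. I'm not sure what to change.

Getting only 1.5-fold with tert-butyl hydroperoxide suggests high background or poor dye loading, so fix that first. The cytokine effect may also be small by morning, even with good IL-6 induction.

1. Cut the background. Load fresh DCFH-DA in phenol red-free HBSS with calcium and magnesium, wash twice gently, and bottom-read near-confluent cells in black, clear-bottom plates at about 485/535 nm. Include unstained cells and cell-free dye wells. If either approaches your untreated signal, background is compressing the response.
2. Check loading and leakage. Try 5, 10 and 20 µM dye, add 50 to 500 µM fresh peroxide after washing, and read immediately, then every five minutes for an hour. I'd want at least threefold after blank subtraction. CM-H2DCFDA is retained better if leakage is the problem.
3. Look earlier. Load first and follow the first two hours of cytokine treatment, then load separate wells at 6 and 24 hours. Normalize to a Hoechst count afterward.
4. Check your supplements. If you use B-27, switch to the antioxidant-free version during stimulation.

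If peroxide improves but cytokines stay at 10%, there is probably little bulk ROS change. I'd then try imaging MitoSOX at about 1 µM for mitochondrial oxidants, or Amplex Red for released hydrogen peroxide.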